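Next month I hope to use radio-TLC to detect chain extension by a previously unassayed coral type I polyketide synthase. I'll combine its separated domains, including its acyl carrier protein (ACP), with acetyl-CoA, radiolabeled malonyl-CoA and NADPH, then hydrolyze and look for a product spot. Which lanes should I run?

Alongside native ACP and no-ketosynthase lanes, run *E. coli* ACP, matching concentrations of phosphopantetheine-bearing carrier. Split duck synthase ApPKS loads its own ACP yet gives detectable product only after switching to the bacterial one. If coral shares this trait, an empty lane would hide an active enzyme.

Verify carrier loading and ketosynthase priming with labeled substrates. Where either fails, first try added active acyltransferase or preloaded ACP. If neither carrier produces a spot, suspect the ketosynthase fragment and try the whole protein. If coral ACP produces one, stay with it.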